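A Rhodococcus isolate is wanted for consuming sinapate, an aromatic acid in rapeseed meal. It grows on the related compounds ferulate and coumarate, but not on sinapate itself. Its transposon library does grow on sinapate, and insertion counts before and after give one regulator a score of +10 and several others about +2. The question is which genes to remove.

Counts change as mutants double, so fitness, log2(final/initial abundance) centered on the typical gene, approximates a mutant's doublings minus typical doublings. Here typical doublings are zero. Thus +10 means about ten doublings, however slowly they came.

Now suppose repressors A and B restrict consecutive steps with capacities a and b, so growth follows min(a, b). Removing A raises growth only to the leak through b, which can still win the pool. Removing B leaves the tighter leak through a, giving slight enrichment and perhaps no visible growth. Only removing both lifts the minimum, and no single-insertion mutant does that.

It follows that B must be identified indirectly. Take regulators with sinapate fitness above 1 and t above 4. Prefer those strongly enriched on related aromatics but not a control substrate, beside negatively scoring operons that complement A's targets. Then build in-frame ΔA, ΔB and ΔAΔB together, because failed singles cannot rule out the double.

This model is unconfirmed and presumes a complete native pathway. Test it with replicated growth curves against the parent on each aromatic, keeping a single if it performs equally well.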